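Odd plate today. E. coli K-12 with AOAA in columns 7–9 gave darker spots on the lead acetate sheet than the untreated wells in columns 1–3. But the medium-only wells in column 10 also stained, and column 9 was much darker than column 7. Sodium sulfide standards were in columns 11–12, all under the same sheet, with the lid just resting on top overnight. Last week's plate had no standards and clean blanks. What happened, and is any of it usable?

H₂S from your sodium sulfide standards almost certainly spread under the loose lid. That explains the stained blanks in column 10, the gradient from column 9 to 7, and last week's clean plate.

The AOAA comparison isn't usable, because the treated wells were also the ones nearest the source. Subtracting column 10 won't rescue it, since exposure varied with distance, and the leaking standards can't serve as a calibration. Any OD readings are only a rough guide to growth, as the cells were exposed too. Last week's plate still stands.

For the repeat:

- Put the standards on a separate plate with their own sheet, well away from the cultures, and make them fresh.
- Press the paper evenly against the well rims with a silicone mat and a weighted or clamped lid, keeping it clear of the liquid.
- Alternate treated and untreated wells across the plate, with empty wells between them and medium blanks scattered throughout.
- Include medium plus AOAA without cells, and record final OD.

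Clean blanks will confirm the fix. If they still stain beside strong producers, shorten the exposure or move to individual capped tubes with strips. Should AOAA still give darker spots with clean blanks, take it seriously, since it affects many enzymes and need not lower H₂S.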